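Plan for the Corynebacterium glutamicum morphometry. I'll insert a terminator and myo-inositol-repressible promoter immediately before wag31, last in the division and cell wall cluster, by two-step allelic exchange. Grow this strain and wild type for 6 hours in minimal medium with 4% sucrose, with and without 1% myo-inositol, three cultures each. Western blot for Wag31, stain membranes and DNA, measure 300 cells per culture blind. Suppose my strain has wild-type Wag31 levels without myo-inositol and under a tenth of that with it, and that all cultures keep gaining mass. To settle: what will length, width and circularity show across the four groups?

Wag31 organises the polar wall synthesis that makes C. glutamicum a rod. Cells that keep gaining mass without it lose directed elongation and swell.

A misleading result could arise if the cassette disturbed neighbouring genes or construction introduced a mutation, neither of which a Wag31 blot would reveal. However, wag31 is last in the cluster, leaving little scope for downstream effects, and a constitutive defect would also appear without myo-inositol. A hidden mutation would have to alter shape only with myo-inositol, which is far less likely than an effect of losing over 90% of Wag31.

Old poles could also preserve their shape after the protein declines. Six hours allows roughly two to three doublings, however, so some pear-shaped intermediates may remain without masking the change.

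Three groups should therefore look alike: wild type with and without myo-inositol, and the unrepressed strain, all being short, slightly club-shaped rods. The repressed strain should be shorter, wider and markedly more circular, with many nearly spherical cells and a length-to-width ratio approaching one.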